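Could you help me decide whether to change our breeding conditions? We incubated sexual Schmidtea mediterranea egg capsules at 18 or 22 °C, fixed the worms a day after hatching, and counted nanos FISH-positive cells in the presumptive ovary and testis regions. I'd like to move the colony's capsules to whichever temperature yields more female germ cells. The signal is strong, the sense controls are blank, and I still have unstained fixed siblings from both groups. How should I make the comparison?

Stain those siblings for nanos and piwi-1 together before choosing. Ordinarily, about six in ten nanos-positive cells in a day-old hatchling's ovary region have no piwi-1 and are probably somatic. Expect your female totals to be roughly 2.5 times the real ones, while your male totals should hold. A temperature effect on the extra cells could mimic or conceal a germline effect. Sense controls cannot warn you, because the transcript really is there.

1. Process both groups side by side, giving each probe its own channel and adding DAPI. Keep nanos in the mix, as piwi-1 by itself also picks up neoblasts.

2. Image confocal stacks through the anteroventral and dorsolateral regions. Score them separately and ignore the eyes.

3. Make sure piwi-1 worked. It should be obvious in neoblasts at the depth you are examining and in almost every dorsolateral nanos-positive cell. If it isn't, troubleshoot before rejecting any cells.

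4. Read the channels independently, slice by slice, and count a germ cell when both signals encircle the same nucleus. Avoid projections, where an overlying neoblast can create a false match.

5. List double-positive cells for each worm, keeping nanos-only cells out of that total. Base your decision on the difference in mean female double-positive counts, with a confidence interval that allows for siblings sharing a capsule.

6. To reuse your earlier counts, multiply each by the piwi-1-positive fraction of nanos-positive cells for its own region and temperature, carrying through the variation between animals. The fallback factors of 0.4 for female and 1.0 for male counts give only lightly supported estimates. Applying 0.4 to both groups would also leave their ratio unchanged, so it cannot settle your question.

Add klf4l only if you want to subdivide the germ cells. Insisting on it would cost you nearly half the female ones, and counting cells with either klf4l or nanos would bring back your original problem.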